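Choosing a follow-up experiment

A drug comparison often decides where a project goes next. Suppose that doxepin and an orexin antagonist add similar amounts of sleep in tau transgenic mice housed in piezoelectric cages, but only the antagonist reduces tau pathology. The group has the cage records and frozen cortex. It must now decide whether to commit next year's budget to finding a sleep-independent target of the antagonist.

That search assumes equal sleep, which remains unproven. Piezo sensors can count sedated wakefulness as sleep, especially under doxepin, so the antagonist may simply provide more sleep. Subtracting vehicle values cannot cancel an error that depends on the drug.

Before committing funds, record EEG/EMG in a subset under vehicle and both drugs, at the original doses and dosing time. Compare the drugs directly on total and NREM sleep. Accept the match only if the confidence intervals exclude differences that are substantial relative to the sleep gained. Until then, keep duration among the candidate mechanisms.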